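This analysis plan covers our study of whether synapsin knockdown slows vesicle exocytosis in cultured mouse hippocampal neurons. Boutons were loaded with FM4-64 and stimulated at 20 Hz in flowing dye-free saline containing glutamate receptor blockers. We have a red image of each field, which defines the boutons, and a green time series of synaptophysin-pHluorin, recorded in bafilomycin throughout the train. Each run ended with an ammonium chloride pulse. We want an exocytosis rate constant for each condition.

We first considered whether dye clearance could distort the rates. It can when they come from FM4-64 destaining, because that dye leaves membranes slowly and may be retrieved with the vesicle despite perfusion. Such experiments call for a scavenger such as Advasep-7 throughout stimulation. Reports on that bias are mixed, so anyone fitting FM4-64 loss should check that faster-dissociating FM2-10 destains no faster.

Here, however, FM4-64 only locates boutons. The time series comes from pHluorin, which brightens when fusion neutralizes the vesicle lumen, while bafilomycin prevents reacidification. No dye has to leave a membrane for fusion to register, so we will use the standard analysis.

For each bouton, we will subtract the resting green fluorescence and divide by the increase from rest produced by ammonium chloride. We will average the traces within each coverslip and fit A × (1 − exp(−kt)), where A is the releasable fraction and k is the rate constant for first fusions. After inspecting the residuals, we will compare k between conditions, treating independent cultures as replicates.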